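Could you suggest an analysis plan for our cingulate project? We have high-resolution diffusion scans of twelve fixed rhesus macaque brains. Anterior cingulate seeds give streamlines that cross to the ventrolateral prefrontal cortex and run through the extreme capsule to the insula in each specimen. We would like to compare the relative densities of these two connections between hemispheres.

Go ahead with your existing orientation distributions. In human scans, large anterior–posterior frontal bundles often divert streamlines from these targets, and dividing directional amplitudes by their across-subject standard deviation can help. Your macaques already show both routes in every specimen, so that correction is unnecessary.

Use identical probabilistic, anatomically constrained settings on both sides, and express each target's count as a fraction of streamlines seeded. Check trajectories against published tracer anatomy, then compare hemispheres with paired tests, remembering that streamline densities are not axon counts.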